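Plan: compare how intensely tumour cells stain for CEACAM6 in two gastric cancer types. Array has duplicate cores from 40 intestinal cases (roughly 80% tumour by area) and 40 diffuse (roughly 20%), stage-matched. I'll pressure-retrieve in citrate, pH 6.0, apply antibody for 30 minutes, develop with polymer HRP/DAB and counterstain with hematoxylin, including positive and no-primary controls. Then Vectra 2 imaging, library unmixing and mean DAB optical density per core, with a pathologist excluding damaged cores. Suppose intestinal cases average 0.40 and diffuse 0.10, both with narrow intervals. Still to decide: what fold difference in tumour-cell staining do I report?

DAB deposits where antibody has bound, and unmixing separates its absorbance from that of hematoxylin. Mean optical density per core then averages that signal over tumour cells, stroma, muscle and everything else present. It therefore depends on both how darkly the tumour cells stain and how much of the core they occupy. If the other tissue is nearly unstained, the core mean is approximately tumour-cell optical density multiplied by tumour area fraction.

Here the area fractions differ fourfold, in the same direction as the signal. Intestinal cases give roughly 0.40 / 0.80 = 0.50 within tumour, and diffuse cases give roughly 0.10 / 0.20 = 0.50. Tumour content alone can account for the whole difference. The narrow intervals only show that the core averages are precise, and neither stage matching nor the staining controls correct for composition.

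I should not report a fourfold difference in tumour-cell staining. The best rough estimate is a ratio of about 1, although approximate group-level fractions are too crude to establish equivalence.

The existing images can supply the right measurement. I will segment tumour from non-tumour tissue, have the pathologist check the masks, and measure DAB only within tumour cells. Selection must be independent of DAB so that negative tumour cells count, and it should exclude neutrophils, which also express CEACAM6. Scattered diffuse-type cells are easy to miss, so a cytokeratin stain may be needed as a guide. I will then average the duplicate cores for each case and calculate the ratio and its confidence interval with 40 cases per group, less any exclusions.

Until then, the supportable statement is that whole-core signal is fourfold higher in intestinal cases, matching their greater tumour content, with no evidence that their tumour cells stain more intensely.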